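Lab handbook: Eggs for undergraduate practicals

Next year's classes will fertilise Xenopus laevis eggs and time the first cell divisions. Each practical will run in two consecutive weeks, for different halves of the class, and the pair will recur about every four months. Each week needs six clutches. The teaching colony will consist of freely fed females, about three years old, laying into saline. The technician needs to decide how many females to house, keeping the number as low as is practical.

The usual calculation assigns six females to each week, twelve in all, assuming that a frog used again so soon would lay poorly. That assumption overstates the number needed: after seven days, a previously rested female produces roughly as many eggs again.

1. Obtain ethical approval for two inductions per cycle. The second adds a procedure and roughly doubles corticosterone secretion, whereas the first raises it by about half. Levels are normal again by the following cycle.
2. Give six rested females 500 U hCG for the first class, and the same dose seven days later for the second. Keep to this dose and interval, since others are unproven.
3. Rest them for three months or more. On this schedule, expect no noticeable decline in egg supply or weight gain for 21 months; longer use is uncharted.
4. For the first several sessions, induce a few rested females alongside the repeats. Use one sperm preparation, keep clutches apart, and record egg numbers and cleavage. Second clutches average around two-thirds of the first week's cleavage proportion, but it is unsettled whether re-induction is responsible. A same-day comparison removes day and sperm as explanations.
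5. If cleavage is lower, inseminate about 1.5 times as many eggs, taken from several females. Score the dishes early and fertilise more if necessary. These precautions address poor cleavage from any cause, though they are not guaranteed to restore the numbers.
6. Drop the allowance if second clutches match the rested ones. If they stay behind, plan from your own ratio.

Why can a frog lay so much again within a week? The reason is not known. One conjecture is that her ovary contains oocytes at all stages, so that a single ovulation leaves a reserve.

House six females for both weeks, plus a few for the comparison and as spares.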